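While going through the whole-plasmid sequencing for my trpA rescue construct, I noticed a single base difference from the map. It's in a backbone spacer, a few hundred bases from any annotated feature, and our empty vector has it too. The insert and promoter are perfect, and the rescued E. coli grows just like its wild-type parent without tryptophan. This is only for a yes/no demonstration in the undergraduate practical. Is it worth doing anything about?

No, go ahead and use it. The empty vector has the same base, so the difference was there before you cloned trpA and is either an old, harmless change in your lab's backbone or an error in the map. Both are common findings with whole-plasmid sequencing. It is well away from any annotated feature, your insert and promoter are correct, and the construct already gives exactly the result the students need to see.

Your negative control also shares the difference, so it can't account for any contrast in growth between the two strains. There is no reason to repair it or sequence again.

Just note the base on your map and save the sequencing file with it, so that whoever runs the practical next doesn't have to wonder about it.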